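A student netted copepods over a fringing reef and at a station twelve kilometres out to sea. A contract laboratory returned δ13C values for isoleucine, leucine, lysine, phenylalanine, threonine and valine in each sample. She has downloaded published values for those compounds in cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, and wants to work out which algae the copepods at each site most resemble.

Animals cannot make essential amino acids, so they inherit the carbon isotope patterns of the producers that did, with little change. For amino acid j, write:

δj = b + pj + error.

Here b is a baseline common to the sample, and pj is the producer's biosynthetic offset. Subtracting the sample's panel mean cancels b:

cj = δj − mean(δ) ≈ pj − mean(p).

Two producers are therefore distinguishable only if their patterns differ among the compounds measured. Diatoms and prasinophytes can overlap when isoleucine is missing, because it carries much of their difference. This student has isoleucine and the other five, so the published panel is intact and she can proceed normally.

Centre every culture and copepod over all six. Because the centred values sum to zero, drop one column, which loses nothing. Fit a linear discriminant analysis to the cultures, inspect its leave-one-out confusion matrix, and classify the copepods. Since every sample must receive a label, flag any lying far from all clusters, and read the remaining labels as resemblance.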